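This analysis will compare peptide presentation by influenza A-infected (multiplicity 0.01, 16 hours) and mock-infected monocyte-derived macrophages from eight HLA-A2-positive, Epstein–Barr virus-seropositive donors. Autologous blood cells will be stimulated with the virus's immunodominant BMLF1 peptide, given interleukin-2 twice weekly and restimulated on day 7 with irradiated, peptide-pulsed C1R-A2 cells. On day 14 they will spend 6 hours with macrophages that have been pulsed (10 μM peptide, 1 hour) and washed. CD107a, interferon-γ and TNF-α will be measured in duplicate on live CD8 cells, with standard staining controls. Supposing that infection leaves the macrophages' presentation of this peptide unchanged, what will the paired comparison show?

My first question is whether the T cells could respond for reasons other than the BMLF1 peptide. Two weeks with interleukin-2 can raise background, and C1R-A2 cells could expand some cells that recognise alloantigens or other Epstein–Barr virus antigens. However, the readout uses autologous macrophages, which should display neither, and the cultures have rested for a week since restimulation. Any residual background also enters both arms. To mislead me, it would have to differ with infection or swamp the specific response, and an expanded immunodominant population should stand well above it.

Could infection add a signal of its own? These donors probably have influenza-specific memory cells, and infected macrophages release cytokines that can encourage bystander interferon-γ. But the culture has been enriched for a different specificity, only a minority of macrophages is likely to be infected at this multiplicity and time, and washing removes accumulated cytokines. Degranulation and TNF-α over six hours also depend largely on receptor engagement. I would expect a small contribution, which unpulsed infected and mock macrophages would measure directly.

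I also notice that 10 μM peptide is probably near saturation and bypasses antigen processing. That would limit sensitivity to a subtle defect, especially one confined to the infected minority, but it would not create a difference when presentation is unchanged.

I therefore expect clear responses to both sets of pulsed macrophages, with similar percentages of CD107a-, interferon-γ- and TNF-α-positive CD8 cells within each donor. Donors may differ considerably from one another, but paired differences should scatter around zero and infected-to-mock ratios around one. I would report that as no detectable change in presentation of externally loaded peptide under these conditions.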